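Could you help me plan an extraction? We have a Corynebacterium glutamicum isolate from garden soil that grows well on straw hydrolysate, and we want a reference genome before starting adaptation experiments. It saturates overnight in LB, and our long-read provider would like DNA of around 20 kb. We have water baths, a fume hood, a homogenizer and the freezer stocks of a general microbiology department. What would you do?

Look in those freezers for Zymolyase 100T, because pairing it with detergents is the key choice. It is sold for digesting yeast glucan, which your isolate does not have, yet it contains protease too. That may be why it helps here, and it is why I would not swap in pure glucanase. Leave the homogenizer alone, since physical disruption tends to yield 2–8 kb pieces. Detergent by itself is likely to leave the DNA inside the cells.

1. Harvest a saturated 25 ml overnight LB culture at 4,000 × g for 5 minutes. Prepare a second pellet as a control.
2. Suspend each in 2 ml of buffer made with 2% (w/v) SDS, 2% (v/v) each of Tween-80 and Triton X-100, 5 mM DTT, 2 mM EDTA, 250 mM NaCl and 1 mg/ml RNase A.
3. Add 30 units of Zymolyase (0.3 mg at 100 units/mg) to the first tube only. The combination works despite the SDS.
4. Hold both at 50°C for half an hour. Please do not lower this to match a yeast protocol, as it is intended to encourage proteolysis.
5. Move them to 37°C for three hours, with occasional gentle mixing. Successful lysis makes the liquid viscous.
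6. Extract with phenol:chloroform:isoamyl alcohol in the hood, then bring the DNA down with isopropanol. Use inversion and wide-bore tips throughout.
7. Quantify with a fluorometer, as I have no benchmark yield to offer, and check for about 20 kb by pulsed-field or low-percentage gel.

If the sample stays watery and yields little, suspect poor lysis. If it smears below 10 kb, suspect rough handling or degradation.

Experience with this recipe is limited, and I cannot say which ingredients are essential or whether it beats lysozyme. Keep it complete, and let your control show what the enzyme contributes.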